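An activation reporter is supposed to separate activated from resting fibroblasts in mouse hearts. I read that shortly after a heart attack it leaves most activated cells dark, probably because it trails the protein, and so the sorted groups differ too little.

A transfection marker is supposed to flag cells expressing an entire plasmid mixture. With three or more plasmids, many flagged cells express only some, and nobody knows why. Both shortcuts credit a tool with more coverage than it has.

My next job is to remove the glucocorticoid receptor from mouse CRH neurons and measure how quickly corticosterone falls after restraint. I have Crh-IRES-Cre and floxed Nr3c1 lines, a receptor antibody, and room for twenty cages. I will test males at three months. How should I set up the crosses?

Cre is the tool whose reach I would be trusting. Neurons keeping the receptor would be my hidden cells, and could maintain feedback, making it seem unimportant there. I can't sort them away in a living mouse, so deletion itself must be thorough.

With floxed Bmal1, one Crh-IRES-Cre copy can leave protein and corticosterone rhythms intact, presumably through incomplete recombination, while two delete it. Labs differ, and my allele may too. I'll intercross Cre/+; fl/fl mice and score receptor staining in individual CRH neurons at both doses. If one copy falls short and two work, I'll use homozygotes, provided that Cre/Cre controls without floxed alleles respond normally.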